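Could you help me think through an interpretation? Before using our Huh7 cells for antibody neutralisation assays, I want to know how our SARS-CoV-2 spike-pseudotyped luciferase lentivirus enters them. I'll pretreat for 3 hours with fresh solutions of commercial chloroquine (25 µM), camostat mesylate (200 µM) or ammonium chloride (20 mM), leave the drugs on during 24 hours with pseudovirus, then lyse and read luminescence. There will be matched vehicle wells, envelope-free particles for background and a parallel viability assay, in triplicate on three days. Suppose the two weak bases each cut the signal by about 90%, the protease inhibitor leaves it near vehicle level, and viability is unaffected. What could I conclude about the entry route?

I'll begin with what makes the light. A particle has to fuse, reverse transcribe and express luciferase, so a drug acting after entry could mimic an entry block, and normal viability wouldn't exclude that. To explain this result, though, two chemically different bases would each have to suppress those later steps about tenfold in healthy cells. Lentiviral steps after fusion don't need acidic compartments, and carried-over drug is diluted into a buffered luciferase reaction. Their shared effect on endosomal pH is much the likelier explanation. Envelope-free particles will also show whether there is appreciable light without spike-mediated entry.

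Next I wonder whether the camostat could be inactive, since a dead inhibitor and an unused protease look alike. It does hydrolyse in serum-containing medium, but the solution is fresh, its first breakdown product still inhibits TMPRSS2, and 200 µM is roughly a hundred times or more what is usually needed in cells. Nearly all the activity would have to vanish to hide a surface route.

I can also ask what I'd see if surface fusion dominated and the camostat had failed anyway. That route largely bypasses acidification, so much of the signal should survive ammonium chloride. Only about 10% does, which leaves little room for it regardless of the camostat. The pattern also fits Huh7 cells having little TMPRSS2.

I would conclude that this pseudovirus enters your Huh7 cells predominantly through an acidification-dependent endosomal route, with little contribution from TMPRSS2-mediated surface fusion. Cathepsin L is the likely activating protease, although naming it would take an inhibitor such as E-64d followed by a selective test, and the residual 10% could simply be incomplete inhibition. The cells are suitable for your neutralisation assays, which will measure blockade of this route, so some antibodies may show different potencies in TMPRSS2-rich airway cells.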